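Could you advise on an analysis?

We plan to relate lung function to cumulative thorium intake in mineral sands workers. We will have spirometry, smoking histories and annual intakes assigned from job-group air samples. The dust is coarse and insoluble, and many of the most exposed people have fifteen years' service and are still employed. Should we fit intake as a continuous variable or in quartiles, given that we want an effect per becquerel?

Either fit depends on an exposure axis that was assigned to people without being measured in them. When everyone in a category receives one indirect value, individual differences vanish, and any bias in that value passes straight into the slope.

In this industry, bioassay can indicate intakes averaging three to four times the air record, with tenfold differences among people whose records look alike. Poor collection of coarse dust, mixed job groups and underestimated breathing probably contribute. Understated intakes would inflate any effect per becquerel, and your quartiles could contain the wrong people.

Check the axis before choosing the fit. In long-serving, highly exposed workers whose predicted signals are detectable, obtain repeated 24-hour urine measurements, with lung counts where feasible. Subtract the background in unexposed controls, convert to intake with ICRP Type S models, and compare over matching years. Also verify the samplers' efficiency, the spread within jobs and the breathing rates. Carry the disagreement you find into your uncertainty analysis, and don't simply multiply the records by three or four, since that ratio is model-dependent.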